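A band in the lane of a mutant that can carry only one of two phosphates: that is the detail I keep from my reading. The antibody supposedly requires both phosphates on myosin light chain. It probably relies mainly on one, which rarely appears alone in normal samples, so ordinary validation makes it look specific.

I take from this that a test of exclusivity says little about candidates it never included. Now to my own job.

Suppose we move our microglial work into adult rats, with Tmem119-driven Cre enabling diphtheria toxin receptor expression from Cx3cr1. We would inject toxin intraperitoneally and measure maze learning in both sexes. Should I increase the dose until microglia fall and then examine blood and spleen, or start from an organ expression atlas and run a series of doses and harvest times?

The first route would certify selectivity from a short list while exposing every organ. Blood and spleen would be my normal samples, and an unexamined macrophage my mutant. The chemistry is unrelated, but the gap in validation matches, and I could end up crediting microglia with another cell's effects.

In the corresponding mouse cross, lung interstitial macrophages express both genes and vanish at about a tenth of the dose shown to reduce microglia. After that low dose they recover within a week. For rats this is only a suspicion, and the mouse doses of 50 and 500 ng cannot simply be transferred.

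I choose the second route. I'll screen both genes across rat organs, stain lung regardless, and titrate afresh, including vehicle, treated receptor-negative littermates and doses at least tenfold below whatever reduces microglia. I'll collect brain, lung and other candidates together on days 1, 3 and 7. Separate counts of interstitial and alveolar macrophages should show whether a lung population disappears before the microglia respond.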